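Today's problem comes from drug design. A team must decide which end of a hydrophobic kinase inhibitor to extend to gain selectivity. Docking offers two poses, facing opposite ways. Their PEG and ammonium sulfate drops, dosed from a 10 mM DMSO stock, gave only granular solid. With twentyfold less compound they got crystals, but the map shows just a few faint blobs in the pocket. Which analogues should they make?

They can't choose yet, because that decision needs a well-occupied pocket. Think about what probably happened. The inhibitor fell out of solution when its DMSO was diluted, and the precipitation spoiled crystallization. Cutting the dose restored crystals but left too little ligand to fill them. Fit a pose to those blobs and you may spend months extending the wrong end.

So go back to the full dose and change what carries it. Combine 250 µl Cremophor EL, 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris-HCl pH 8.0 and 100 µl water. Dissolve solid inhibitor in that at 10 mm concentration, meaning ten millimolar, and put 0.2 µl into 1 µl protein plus 1 µl reservoir. We think surfactant micelles hold the compound after dilution.

Support for this formulation is slim, so set DMSO drops alongside. For both solvents, leave out protein to test ligand solubility, and leave out ligand to test protein tolerance. When an omit map clearly shows the inhibitor's orientation, you can choose your analogues.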